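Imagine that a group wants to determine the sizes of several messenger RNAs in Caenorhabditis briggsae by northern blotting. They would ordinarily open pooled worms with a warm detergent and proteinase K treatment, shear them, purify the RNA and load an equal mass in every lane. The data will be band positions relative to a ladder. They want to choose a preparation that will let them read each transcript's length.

A sharp band forms when many copies of a transcript have the same length. Breakage spreads those copies into a smear without changing their combined mass, so equal loading cannot guarantee readable bands.

In C. elegans, heated digestion before shearing gives just such plentiful but broken RNA. The effect has not been established in C. briggsae, so the group needs to compare integrity with the starting material held constant.

They should split one culture into pools and extract half as usual. Each remaining pool goes undigested, in 30 µL of RNAlater, into a precooled tube with a 5 mm steel bead. It sits for 15 minutes on dry ice and 2 at room temperature, then is milled in 600 µL of RLT for 4 minutes at 50 Hz. After 3 minutes at 16,873 × g, the supernatant is mixed with one volume of 70% ethanol and purified on an RNeasy Mini column.

If only the milled pools reach an RNA Quality Number of 8, they should adopt that procedure. If the usual pools reach 8, their routine can stay. If both do badly, they should start by investigating RNases and slow handling.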